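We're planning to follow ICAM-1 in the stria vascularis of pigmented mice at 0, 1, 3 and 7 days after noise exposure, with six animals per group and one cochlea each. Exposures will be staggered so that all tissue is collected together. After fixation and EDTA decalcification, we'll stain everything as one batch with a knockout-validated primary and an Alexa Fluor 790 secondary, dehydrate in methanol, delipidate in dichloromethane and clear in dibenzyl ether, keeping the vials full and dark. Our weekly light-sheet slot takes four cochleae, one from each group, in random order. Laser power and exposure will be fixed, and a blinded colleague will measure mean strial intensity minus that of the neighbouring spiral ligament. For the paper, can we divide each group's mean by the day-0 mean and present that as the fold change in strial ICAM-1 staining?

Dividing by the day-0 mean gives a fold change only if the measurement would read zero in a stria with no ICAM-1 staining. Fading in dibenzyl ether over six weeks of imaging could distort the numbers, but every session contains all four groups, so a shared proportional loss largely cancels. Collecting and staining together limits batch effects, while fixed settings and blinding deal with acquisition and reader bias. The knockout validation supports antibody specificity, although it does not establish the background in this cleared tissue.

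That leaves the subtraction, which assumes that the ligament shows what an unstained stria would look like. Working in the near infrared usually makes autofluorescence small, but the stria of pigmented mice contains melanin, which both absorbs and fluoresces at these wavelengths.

The ligament therefore cannot be assumed to match it, particularly as ligament cells can express ICAM-1 themselves. Any leftover strial offset would enter both numerator and denominator and compress the fold change. A proper blank is a stria processed without primary antibody, and since the samples span five weeks of storage, it matters whether a blank of one age can stand for all of them.

The design gives no way to tell. Experimental work with this clearing method shows what argument cannot, namely that after one to two weeks in dibenzyl ether the stria develops increasing nonspecific fluorescence at 790 nm, sometimes brighter than the labelling. Its visible pigment fades meanwhile, so melanin is not an established explanation. The timing is known from only a narrow range of material.

The planned ratio should not be presented as a fold change. Process the opposite cochleae in the same batch with the primary omitted, and book a second session each week so that each is imaged within a day of its partner at identical settings. Plotting these blanks against storage time will reveal the drift. Subtract each from its partner's strial value in place of the ligament, and report fold changes with confidence intervals only if the corrected day-0 mean is clearly above zero.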